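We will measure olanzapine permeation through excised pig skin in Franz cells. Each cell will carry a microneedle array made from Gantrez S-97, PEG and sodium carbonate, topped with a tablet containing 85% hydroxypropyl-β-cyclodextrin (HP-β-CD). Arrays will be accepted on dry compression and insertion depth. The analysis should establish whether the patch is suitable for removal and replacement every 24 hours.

The array material will be changed before work begins. Under these tablets, this Gantrez gel leaves tips in pig skin at 24 hours, despite passing dry tests and staying whole under glucose. We will use citric-acid-crosslinked PVA/PVP, which comes out intact. Any other candidate will first spend 24 hours in skin over 37 °C buffer, with about five arrays under drug tablets and five under glucose. After identical removal, we will count missing tips and embedded fragments under magnification. Only pairs with a dissolved tablet and every needle whole will enter the permeation analysis.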